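A narrow PTFE tube filled with indocyanine green can appear as a ring in a photoacoustic image. Its spectrum also lies at longer wavelengths than in a cuvette. The dye probably gathers and aggregates on the wall, although the scanner may get the blame.

In chromatography, some of an acidic peptide can linger in the system until the next injection. Protamine reduces this, possibly by pairing with it. Pure standards can therefore lose more than samples containing protamine, making the samples seem richer in peptide than they are.

In both cases, an overlooked surface seems to affect one side of a comparison more than the other, and the difference is credited to something else.

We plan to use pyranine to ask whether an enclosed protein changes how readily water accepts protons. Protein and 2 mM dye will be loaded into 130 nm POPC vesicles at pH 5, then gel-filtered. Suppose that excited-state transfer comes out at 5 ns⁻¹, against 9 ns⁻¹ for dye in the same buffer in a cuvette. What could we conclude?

Only one of these samples confines the dye beside abundant surface, where many weak attractions can add up.

| Case | Molecule | Surface | Wrongly blamed |
|---|---|---|---|
| Imaging | Indocyanine green | Tube wall | Scanner |
| Chromatography | Peptide | Flow path | Sample content |
| Vesicles | Pyranine | Inner leaflet | Protein |

The parallels cannot supply the direction or size of the change. It is a particular fact, on limited evidence, that pyranine in such vesicles transfers its proton at about 5 ns⁻¹ without any protein, probably through membrane interaction. The supposed result would therefore establish no protein effect.

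To test for one:

- Use identically loaded, protein-free vesicles as the baseline, at matched buffer and pH.
- Filter both preparations shortly before measuring. External dye pulls the result toward the bulk rate, so unequal leakage could mimic an effect.
- Start both fits at 5 ns⁻¹ and let the rates float.
- For any claim about transfer at the membrane itself, use lipid-tethered dye, since trapped pyranine can miss changes there.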